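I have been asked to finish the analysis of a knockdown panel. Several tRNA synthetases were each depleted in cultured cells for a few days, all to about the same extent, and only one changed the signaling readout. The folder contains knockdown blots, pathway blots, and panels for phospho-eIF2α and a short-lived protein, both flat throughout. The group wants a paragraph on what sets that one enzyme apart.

What sets it apart might simply be that its depletion limits translation. Equal knockdown doesn't imply equal loss of synthesis, and the flat markers could conceal a drop of more than half. One follows a single inhibitory mechanism, while the other reflects a balance of production and decay that has had days to shift. Evidence for such failures is limited, so I can't guess which targets are affected.

I therefore need a rate for every target on the day of the phenotype. I'll use a two-hour [³⁵S]methionine/cysteine pulse in complete medium, with background wells given 100 µM cycloheximide 30 minutes earlier. From acid-precipitable counts per cell, I'll calculate (knockdown − background)/(non-targeting − background).

If the hit lowers synthesis, I'll bracket that loss with cycloheximide for the entire knockdown period, renewing drug and medium daily, and then repeat with lactimidomycin. A matching change in phosphorylated over total protein would make reduced translation a plausible cause.

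For now, my paragraph can say only that the markers were unchanged and that protein synthesis was not measured.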